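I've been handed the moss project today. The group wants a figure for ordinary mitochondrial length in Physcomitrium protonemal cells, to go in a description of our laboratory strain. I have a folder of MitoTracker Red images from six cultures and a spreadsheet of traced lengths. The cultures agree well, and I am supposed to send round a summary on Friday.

I was ready to call that agreement a baseline, but all six cultures share the stain. In Arabidopsis, it can make mitochondria look longer than protein markers do. I don't know whether moss behaves likewise.

So I need a stable mitochondrial reporter line, imaged unstained, for the native figure. I'll also stain and mock-stain matched reporter cultures, average their median lengths from the reporter channel, and compute 100 × (stained / mock − 1), with an interval across cultures. Friday's summary will say these are stained lengths, possibly overestimates.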